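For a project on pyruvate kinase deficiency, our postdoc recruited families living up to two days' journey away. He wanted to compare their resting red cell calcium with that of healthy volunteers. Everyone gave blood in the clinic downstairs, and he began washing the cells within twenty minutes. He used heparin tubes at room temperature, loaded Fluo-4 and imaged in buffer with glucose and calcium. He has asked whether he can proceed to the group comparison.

He can go ahead. Warm heparin becomes a concern when blood spends a day or more in transit, running short of fuel and turning leaky to calcium. That calls for citrate-phosphate-dextrose-adenine tubes at 4°C, although reports are mixed and he would need to check any future shipping against fresh samples.

Here the families did the traveling, and their cells were being washed within twenty minutes. Heparin is suitable for blood this fresh. He should summarize fluorescence per donor and compare the groups as planned, reporting the difference as a relative signal.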